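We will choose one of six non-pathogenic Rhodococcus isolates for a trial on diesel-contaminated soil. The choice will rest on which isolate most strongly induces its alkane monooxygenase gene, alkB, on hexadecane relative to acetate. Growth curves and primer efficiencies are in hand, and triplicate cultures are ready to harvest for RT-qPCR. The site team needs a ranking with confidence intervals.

The ranking requires intact RNA, since uneven degradation can masquerade as differences in induction. We will incubate about 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme, without detergent, at 37 °C for one hour, then add silica column lysis buffer, purify and treat with DNase. This dose reliably opens the waxy envelope. Steel beads, or TRIzol after lysozyme, usually give degraded RNA or none. Only preparations with distinct 23S and 16S bands will enter the ranking. Because transcripts might change during incubation, close rankings will be checked against cells stabilized at harvest.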